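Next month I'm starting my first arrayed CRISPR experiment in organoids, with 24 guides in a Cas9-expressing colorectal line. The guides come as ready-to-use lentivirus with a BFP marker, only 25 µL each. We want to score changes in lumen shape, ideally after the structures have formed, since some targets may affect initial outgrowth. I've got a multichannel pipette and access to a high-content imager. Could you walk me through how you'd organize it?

Constitutive Cas9 starts editing immediately, so you need late infection or inducible Cas9, switched on after lumens form. For late infection, I'd seed near the surface of Matrigel mixed 1:1 at 4 °C with packed, neutralized 0.5% alginate microgels, then add virus to the medium once lumens appear. Set Matrigel blocks lentivirus, but this mix lets it through. Expect mosaic knockouts.

Spend this month piloting with a spare BFP virus, testing 1, 3 and 10 µL per well and confirming Cas9 activity. Delivery is uncertain in colorectal lines, so count blue cells per organoid and compare lumens with plain Matrigel. Extra alginate can alter shape. Also try three-day-old organoids on a thin Matrigel bed with a 2 to 5% overlay. Keep half of each virus at -80 °C, leaving about 3 µL per well.

If that labels too few cells, or Cas9 is inducible, transduce single cells with 1 to 10 µL per 20,000. Use 50 to 100 µL in low-attachment 96-well plates with 10 µM Y-27632 and 4 to 8 µg/mL polybrene. Spin at 600 g for an hour at 32 °C, incubate for four hours and embed. Expand each guide separately, sort BFP-positive cells, replate and image daily to catch outgrowth defects.

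Use four wells per guide across two plates, avoiding edges, with non-targeting guides and a lumen control such as CDC42 on each. Around 7 to 10 days after editing starts, stain with phalloidin and a far-red nuclear dye, since DAPI overlaps BFP. Score lumen number, circularity and area fraction in size-matched, mostly BFP-positive organoids, summarize by well, and confirm hits by sequencing and a fresh transduction.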